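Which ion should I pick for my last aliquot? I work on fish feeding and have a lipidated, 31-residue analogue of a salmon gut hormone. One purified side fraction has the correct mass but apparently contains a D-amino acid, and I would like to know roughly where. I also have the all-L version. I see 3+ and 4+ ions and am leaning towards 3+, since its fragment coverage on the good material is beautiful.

Best answer: Take 4+. Good coverage and less mobile protons make 3+ appealing, but it can lose the positional information altogether. Evidence is narrow, so try a known central epimer first if you can.

Record replicate HCD spectra of both samples, express each fragment as a fraction of all matched intensity, and subtract the all-L values. Find the doubly charged y(n) with the biggest significant rise. Your D-residue probably lies one or two bonds before that cleavage, around 31 − n or 30 − n. Sites near the ends may show nothing.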